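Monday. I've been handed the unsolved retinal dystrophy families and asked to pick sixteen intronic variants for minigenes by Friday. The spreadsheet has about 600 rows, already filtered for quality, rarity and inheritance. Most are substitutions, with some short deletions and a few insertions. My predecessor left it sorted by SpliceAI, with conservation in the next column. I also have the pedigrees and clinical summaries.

What would I lose by taking the top sixteen? Branchpoint variants, probably. They can sit among the zeros, so reading a little further down won't rescue them all. Nor can I rely on conservation, since functional branchpoints needn't be conserved.

I'll put all 600 through BPHunter and keep scores of 3 or more that touch a branchpoint or the two bases before it. I must check minus-strand genes and the whole length of each deletion. Whole-motif losses and changes at the branchpoint or −2 go first, particularly in introns with no second branchpoint.

That still misses variants making a fresh acceptor dinucleotide between the branchpoint and the real acceptor. Those get their own column, with no strength threshold.

Both groups need protected slots, and I'll let the pedigrees and phenotypes decide how many. The rest go to SpliceAI candidates, including possible pseudoexons. I'll mark the final sheet so nobody re-sorts it.

I don't know how much this gains over a lenient cutoff, and insertions remain poorly covered. Before ordering constructs, I'll add published variants of both kinds and see whether my filters find them.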